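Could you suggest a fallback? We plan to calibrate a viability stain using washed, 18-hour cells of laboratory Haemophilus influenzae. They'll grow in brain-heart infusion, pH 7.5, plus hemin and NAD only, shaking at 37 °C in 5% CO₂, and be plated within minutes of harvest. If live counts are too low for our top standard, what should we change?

Most people would suspect that these delicate cells die waiting on the bench, but yours will hardly wait. I'd look at the preceding eighteen hours, when they have no escape from their own products. Systems in that position often run down. One platinum and nickel glucose sensor weakens with each scan, possibly because its reaction product remains on the metal. Your cells surround themselves with acid, which probably lowers survival and would shorten your calibration range.

Try starting at pH 9.0. They grow well there, and you can expect roughly a fourfold gain in live cells. Titrate cooled, autoclaved broth with 1 M NaOH, filter, and add hemin (10 µg/ml) and NAD (2 µg/ml) at the last moment. Run 7.5 and 8.5 alongside, check that staining is unaffected, and choose by the 18-hour plate count.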